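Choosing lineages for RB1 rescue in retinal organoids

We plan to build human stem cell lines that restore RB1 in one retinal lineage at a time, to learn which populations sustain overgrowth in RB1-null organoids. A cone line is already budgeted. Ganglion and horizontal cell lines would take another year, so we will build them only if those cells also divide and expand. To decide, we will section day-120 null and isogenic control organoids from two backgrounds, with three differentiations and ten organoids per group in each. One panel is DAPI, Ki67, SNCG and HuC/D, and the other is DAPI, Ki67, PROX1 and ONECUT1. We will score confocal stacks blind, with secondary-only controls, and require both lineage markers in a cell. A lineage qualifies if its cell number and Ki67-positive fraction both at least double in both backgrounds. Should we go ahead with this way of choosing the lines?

By day 120, ganglion cells in retinal organoids are usually well past their peak, because they are born early and then die without targets or adequate support. Your controls may contain very few, with almost none positive for Ki67. That age could hide an early burst of division, although a population that has since vanished is unlikely to be sustaining the overgrowth. The more serious consequence is that a small number of misidentified dividing cells could double both of your measures.

There is a plausible source of such cells. RB1-null cone precursors are expected to be proliferating heavily by then, and as they lose normal differentiation they may switch on neuronal genes, including SNCG and those encoding HuC/D. The horizontal panel has a related weakness. ONECUT1 is expressed in progenitors that make both cones and horizontal cells, and PROX1 can appear in progenitors too. Cells stalled in that state could carry both markers along with Ki67. Requiring two markers helps little when one abnormal state can turn on both, and neither panel contains anything that would expose a cone or progenitor identity.

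The rest of the design is sound. Confocal stacks limit false overlap between neighbouring cells, secondary-only controls reveal background, and blind scoring across repeated differentiations guards against bias and batch effects. None of these detects real marker expression in the wrong cell type, however. If RB1 loss causes it, it should recur in both backgrounds and be absent from the isogenic controls, just as true expansion would.

I can't say how common these cells will be, but I am fairly sure the present panels could not recognise them, and a false positive costs you a year. I would go ahead only after adding an exclusion channel to both panels, pooling CRX for photoreceptor lineage cells with VSX2 for progenitors. Apply your doubling rule to cells that carry both lineage markers and are negative in that channel, and build an extra line only if its lineage still qualifies.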